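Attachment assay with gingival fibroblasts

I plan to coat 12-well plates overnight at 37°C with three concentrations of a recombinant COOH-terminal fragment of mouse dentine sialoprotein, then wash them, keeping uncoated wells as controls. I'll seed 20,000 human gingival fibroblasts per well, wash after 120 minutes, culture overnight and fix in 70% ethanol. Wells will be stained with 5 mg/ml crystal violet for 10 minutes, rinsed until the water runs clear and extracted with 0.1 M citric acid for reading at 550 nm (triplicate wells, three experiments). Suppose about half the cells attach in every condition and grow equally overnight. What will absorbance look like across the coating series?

Absorbance should be essentially flat across the series. All three coating concentrations should read about the same as the uncoated wells, at roughly 100% of control, with ordinary scatter between wells and no dose-related trend.

Crystal violet binds the nucleic acids and proteins of fixed cells, so the extracted dye tracks how much cell material remains. Each well will keep about 10,000 cells after the two-hour wash, and equal overnight growth will raise that number by the same modest factor everywhere. The cultures will be well below confluence in a 12-well plate, so crowding will not be compressing the readings.

Could the coating itself hold enough dye to create an upward slope? Dentine sialoprotein is acidic and crystal violet is positively charged, so some binding is plausible. However, washing leaves at most about a molecular layer of the fragment, roughly a few tenths of a microgram per square centimetre, or around a microgram per well. The cells contribute roughly five to ten micrograms of protein and nucleic acid, and they retain dye through rinsing much better than a thin, exposed film does. In ordinary serum-containing medium, the uncoated wells will also acquire their own protein layer overnight, which narrows the difference further. To mimic a convincing increase in attachment, the fragment would have to remain as a thick deposit, which is not expected from a soluble protein adsorbed to plastic and then washed. Any contribution should be small enough to sit within the variation caused by seeding and rinsing.

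You should therefore get four similar, modest absorbance values. Their absolute level will depend on extraction volume and path length, and may shift between experiments, so express each experiment relative to its own uncoated wells. The flat result would correctly indicate that the fragment does not change attachment under these conditions.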